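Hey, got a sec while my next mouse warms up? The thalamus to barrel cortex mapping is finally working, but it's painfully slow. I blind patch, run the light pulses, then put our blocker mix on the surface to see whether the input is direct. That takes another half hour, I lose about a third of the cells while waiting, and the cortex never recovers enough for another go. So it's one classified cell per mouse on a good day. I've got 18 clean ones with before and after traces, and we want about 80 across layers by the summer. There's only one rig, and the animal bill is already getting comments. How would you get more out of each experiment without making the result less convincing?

I'd stop blocking every cell and use your 18 to calibrate a latency and jitter criterion. Direct responses typically start within about 5 ms under strong light (about 20 mW), though your pathway may differ. If direct and indirect responses separate, including when you leave each cell out, freeze the cutoffs and keep an ambiguous category.

Then record several cells per mouse with light alone, saving the blockers for the last. That keeps the validation growing without extra animals. If your mix includes 4-AP, try 1 mM TTX alone, since strongly lit terminals can still release in vivo. Check that spikes vanish and early EPSPs survive. Favour ambiguous cells and underrepresented layers, since the cutoffs may shift with depth and surface drugs reach deep layers poorly. Keep light power as calibrated, collect 30 to 50 trials, and report confirmed and inferred cells separately.

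At three or four cells per mouse, the remaining 62 need about 16 to 21 mice. If your 18 overlap or include few indirect responses, keep using TTX or do the layer survey in slices with TTX and 4-AP.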